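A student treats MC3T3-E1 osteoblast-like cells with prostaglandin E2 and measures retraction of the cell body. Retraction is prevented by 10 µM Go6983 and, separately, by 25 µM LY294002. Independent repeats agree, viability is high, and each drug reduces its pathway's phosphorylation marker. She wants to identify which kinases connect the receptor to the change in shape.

**1. Which experiment should come first?**

Pair each drug with a chemically unrelated inhibitor of the same kinase. Use wortmannin at up to 1 µM for PI3K and a pseudosubstrate covering the relevant PKC isoforms. Verify inhibition throughout, replenishing wortmannin because it decays. If the kinase is suppressed but cells still retract, the first hit was probably off-target.

**2. Why do her existing controls leave the answer open?**

A drug can inhibit its kinase while stopping retraction elsewhere. Go6983 and LY294002 both reportedly affect L-type calcium channels, so two apparent requirements could reflect one channel. That effect would be reproducible, could spare viability, and would leave her blots looking just as convincing.

**3. What else is needed before she draws the pathway?**

She should titrate nifedipine and diltiazem separately, with and without prostaglandin. Any block remains provisional, especially at high doses, until checked by channel knockdown and calcium measurements under the kinase inhibitors. PMA alone and forskolin alone test sufficiency, although PMA misses atypical PKCs. A kinase earns an arrow only when independent perturbations agree.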